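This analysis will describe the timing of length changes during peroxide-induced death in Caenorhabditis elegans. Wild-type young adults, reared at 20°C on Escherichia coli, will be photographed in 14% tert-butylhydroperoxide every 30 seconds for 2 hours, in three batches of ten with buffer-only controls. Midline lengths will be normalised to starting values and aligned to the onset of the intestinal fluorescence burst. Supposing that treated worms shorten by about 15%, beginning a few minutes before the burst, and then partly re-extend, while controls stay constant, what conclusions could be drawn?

Your treated worms differ from the controls both in dying and in sitting in roughly 1.5 M organic peroxide, so I would first ask whether the solution could change their length physically. Water loss followed by solute entry can produce shrinkage and recovery, and buffer controls would not cancel that. However, tert-butylhydroperoxide is small, uncharged and fairly lipid-soluble, so it should enter quickly and exert much less osmotic pull than its concentration suggests. Any such shrinkage should also begin on immersion. Keeping the unaligned traces will let you see whether shortening instead follows each worm's own burst time.

Normalising removes differences in starting size, but it doesn't cancel the different detection thresholds for length and fluorescence. A gradual glow could be noticed late, exaggerating the lead of the shortening. For a sharp burst, I would expect an error of roughly a frame or two, whereas a few minutes spans about four to ten frames. A 15% change is also roughly 150 μm in a young adult, well beyond ordinary midline tracing error.

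The response could be peculiar to this chemical, and buffer controls cannot tell you otherwise. That would matter for a claim about dying in general, but your stated subject is peroxide-induced death, so it does not undermine the analysis.

You could conclude that, under these conditions, worms undergo a transient shortening of about 15% that begins a few minutes before the detectable intestinal burst and then partly reverses. The constant controls show that mounting and imaging alone do not produce it, and the order argues against the visible burst initiating it. Body-wall muscle contraction followed by partial relaxation is the likeliest interpretation, although length alone does not establish that mechanism, fix the moment of death, or show that shortening causes the burst. Extending the finding to other deaths would require another killing method, such as heat.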